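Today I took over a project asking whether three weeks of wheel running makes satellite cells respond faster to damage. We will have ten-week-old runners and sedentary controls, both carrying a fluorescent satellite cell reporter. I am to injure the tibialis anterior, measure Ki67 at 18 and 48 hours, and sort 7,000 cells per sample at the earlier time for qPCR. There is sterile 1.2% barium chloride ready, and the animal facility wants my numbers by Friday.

Before counting mice I have to settle the injection volume, because it determines how many cells survive and when they divide. My instinct is 50 µL for thorough damage. However, that would destroy most satellite cells before my first harvest and hold back the remainder, distorting the very timing I want. Those muscles would still regenerate, so eventual recovery cannot justify the dose. Cardiotoxin has the same volume problem, and severe freezing leaves hardly any satellite cells.

My plan is as follows.

1. I will use 10 µL of the 1.2% solution in every injured muscle, with anaesthesia and analgesia.
2. Using a microsyringe and 30-gauge needle, I will inject lengthwise over about ten seconds while withdrawing, and pause before coming out. That technique is customary and has not been optimised.
3. I will run a pilot at 18 and 48 hours, with uninjured runners and sedentary mice as baselines. For each group, remaining fraction = cells per injured muscle ÷ cells per uninjured muscle. Even this dose will probably cost about half.
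4. I will calculate muscles per sample as cells required ÷ conservative pilot yield. Yields scatter widely, so Friday's provisional figure is 7,000 ÷ 1,800, rounded up to four muscles.
5. I will count Pax7-positive cells on sections to separate real loss from poor digestion. About a third to a half should remain at 18 hours. Far fewer means reviewing my delivery.
6. I will inspect several levels for intact patches, whose resting cells would dilute the response. If I find any, I will work on placement before raising the volume.
7. I will present absolute counts with Ki67 percentages, expecting around a fifth of control cells to be positive in this window. Ki67 shows that survivors are cycling, without proving that they have divided.

Support for these expectations is thin, and neither the best volume nor the delay in hours is known. My own pilot counts will decide the final animal numbers.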